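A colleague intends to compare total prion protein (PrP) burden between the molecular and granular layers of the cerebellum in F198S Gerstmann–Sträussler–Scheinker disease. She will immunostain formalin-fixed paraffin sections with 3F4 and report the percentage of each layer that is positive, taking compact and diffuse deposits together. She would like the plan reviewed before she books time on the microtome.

This tissue deserves a second look, because measuring its amyloid cores takes special care. The oligothiophenes pFTAA and HS-84 show the rims around those cores and fail to show the cores themselves. PrP-immunostained area is no measure of core size either, since it takes in diffuse material and comes out around twentyfold larger per plaque. A project on cores would need thioflavin S, supported by PrP and amyloid-β immunostaining.

Her endpoint, however, is total PrP, detected by antibody. No amyloid dye is involved, and the diffuse material belongs in her answer. Her choice of antibody is also right. The 3F4 epitope lies in the middle of the protein, so it reveals both cores and diffuse deposits, whereas antibodies against either end would omit the cores.

She can follow the ordinary procedure.

1. Cut 8 µm sections from comparable levels of each cerebellum under the local prion handling rules, then dewax and rehydrate them.
2. Treat them with 88% formic acid for 15 minutes at room temperature, and wash well.
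3. Block, apply 3F4 at 1:500, and develop every slide with the same detection system and timing.
4. Run known PrP-positive tissue and a slide without primary antibody in each batch, to reveal failed staining or detection background.
5. Outline the two layers, leaving out folds and tears, and apply one thresholding rule that captures diffuse as well as compact staining.
6. Divide positive area by the area of each layer, multiply by 100, and compare the layers within each donor.

The resulting figure should be described as total PrP-immunoreactive area, which is exactly what she wants to know. The plan needs no additional stain, and she should book the microtome.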